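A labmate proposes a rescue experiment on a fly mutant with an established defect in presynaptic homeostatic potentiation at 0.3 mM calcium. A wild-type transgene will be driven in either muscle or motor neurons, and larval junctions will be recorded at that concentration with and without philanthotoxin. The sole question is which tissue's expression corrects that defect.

The plan is sound at the proposed concentration. Extra recordings at 1.5 mM are needed when someone wants to turn a low-calcium block into a claim that potentiation requires a gene, because certain mutants compensate fully once calcium is raised. Here the question concerns rescue of a known defect at 0.3 mM. Whether the mutant recovers in another bath cannot change which transgene corrects it in this one.

The work should proceed in the ordinary way.

1. Prepare the muscle and neuronal rescue crosses together with wild type and the unrescued mutant. Include driver-only and transgene-only animals in the mutant background, so that a driver effect or leaky expression is not mistaken for tissue-specific rescue.
2. Record every genotype in 0.3 mM calcium with the same magnesium and recording method. Match the conditions that define the defect, since that is the phenotype to be corrected.
3. For each genotype, collect miniature and evoked responses from untreated muscles and from muscles given 15 μM philanthotoxin for 10 minutes. Confirm that treatment shrinks the miniatures, which shows that the synapse has been challenged.
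4. Calculate each muscle's quantal content by dividing its mean evoked amplitude by its mean miniature amplitude.
5. Compare treated with untreated muscles within each genotype, so that an effect of the transgene on baseline release is not counted as compensation. If miniatures drop to half, complete rescue should double quantal content.
6. Check that wild type compensates and the mutant controls remain blocked, then compare the increase in each rescue group with that in its controls.

Go ahead as planned, and report the tissue or tissues in which expression restores potentiation at 0.3 mM calcium.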